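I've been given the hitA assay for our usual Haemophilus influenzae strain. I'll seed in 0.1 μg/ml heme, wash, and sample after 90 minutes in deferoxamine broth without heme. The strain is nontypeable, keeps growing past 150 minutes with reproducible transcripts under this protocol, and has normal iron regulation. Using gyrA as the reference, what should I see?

A sparse preculture followed by starvation makes me pause, since cells can inherit a shortage that their numbers don't yet show. Sensitive strains give unreliable RNA even at peak counts, probably as heme reserves fail. A small subsequent decline calls those samples into question and prompts reseeding at about 2 μg/ml.

But that requires a strain that this seed cannot carry through the experiment. Ours grows well beyond my sampling time, with repeatable transcripts, in these very conditions.

I'll keep the 0.1 μg/ml seed and sample at 90 minutes. I'll normalise to gyrA and calculate 2^(−ΔΔCt) against the replete control, expecting hitA to rise severalfold or more.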